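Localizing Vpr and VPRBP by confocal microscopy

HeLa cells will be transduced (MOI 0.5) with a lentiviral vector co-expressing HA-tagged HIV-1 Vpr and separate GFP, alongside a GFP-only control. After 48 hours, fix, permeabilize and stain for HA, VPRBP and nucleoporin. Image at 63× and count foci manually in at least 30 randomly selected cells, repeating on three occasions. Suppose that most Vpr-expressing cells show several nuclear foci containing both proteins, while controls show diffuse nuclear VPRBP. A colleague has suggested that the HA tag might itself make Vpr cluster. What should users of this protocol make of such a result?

I start by following a newly made Vpr molecule. At an MOI of 0.5, roughly three-quarters of transduced cells should carry a single vector copy, so it is unlikely to face the extreme concentrations of a heavy transfection. It folds, can associate with other Vpr molecules through its own helices, enters the nucleus and meets VPRBP, its established binding partner. What does HA add along the way? It adds nine residues with no appreciable tendency to self-associate, and GFP is a separate protein. To create the foci, the tag would have to supply a substantial new interaction or misfold Vpr, while still allowing it to recruit VPRBP. That seems unlikely. Bivalent anti-HA antibody could cluster a mobile protein, but it arrives only after fixation.

Next I consider what the cell experiences over those 48 hours. Vpr accumulates, provokes DNA damage signalling and holds the cell in G2, and some cells will eventually die. Could I be looking at proteins collapsing together in dying nuclei? That would require most expressing cells to be dying while still attached, and the nucleoporin stain should reveal shrunken or broken nuclear outlines. Several discrete foci within an intact rim fit a living cell responding to Vpr, which is the state I want to observe. The GFP-only cells undergo the same transduction, washes and fixation, so their diffuse VPRBP argues against handling as the cause.

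I would therefore take the result at face value: Vpr forms nuclear foci and recruits VPRBP into them, and the HA tag is an improbable explanation. Users can run the protocol as written, scoring GFP-positive cells with intact nuclei in both groups. Staining untagged Vpr, or simply looking for VPRBP foci in cells expressing it, would answer the colleague directly, but I would expect the same pattern and would not make the conclusion wait for it.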